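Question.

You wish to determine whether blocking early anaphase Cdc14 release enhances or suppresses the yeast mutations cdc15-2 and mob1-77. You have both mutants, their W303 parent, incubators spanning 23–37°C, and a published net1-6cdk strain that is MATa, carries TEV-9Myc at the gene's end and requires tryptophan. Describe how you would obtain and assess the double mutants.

Model answer. The published protein bears an extension as well as its intended mutations. Added bulk or charge may alter a protein's dealings with its partners, so the effect of the mutations cannot be read separately. Even a short extension can matter: one joined directly to a light-driven ion pump can make a working pump appear dead.

Here TEV-9Myc could turn suppression into apparent enhancement. Tagged net1-6cdk reportedly worsens cdc15-2, although the untagged allele suppresses both cdc15-2 and mob1-77. No mechanism is known.

I would therefore use the published strain only as a DNA donor, because a matched tagged wild type leaves open an effect peculiar to the tagged mutant. I would insert a counterselectable cassette at NET1 in the parent, replace it with a mutant fragment lacking the tag, and sequence the whole gene. After crossing and germinating at 23°C, I would confirm that the single mutants remain temperature-sensitive, and spot several doubles beside them in tenfold dilutions, either side of each growth limit.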